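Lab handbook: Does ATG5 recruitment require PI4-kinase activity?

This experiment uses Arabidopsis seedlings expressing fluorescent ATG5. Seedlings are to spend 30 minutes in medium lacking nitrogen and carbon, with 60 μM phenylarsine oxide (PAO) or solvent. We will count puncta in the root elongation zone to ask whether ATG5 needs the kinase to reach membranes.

1. Fractionate a matching batch of roots before interpreting any counts. PAO sharply reduces ATG5 puncta here, yet the protein builds up in the membrane pellet with its total unchanged.
2. Remove debris with two 15-minute spins at 1,600 × g, then collect membranes at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG5, using PIP2;7 (membrane) and UGPase (soluble) to verify separation.
3. Process fed roots too, with and without PAO, and give half of every lysate 1% Triton X-100 before ultracentrifugation. Confirm that PIP2;7 is released. Aggregates also sediment, so ATG5 that resists detergent is no evidence of recruitment. Neither is an equally strong signal in fed roots.
4. Run the 30-minute pellets on a 13% gel with 6 M urea and probe for ATG8, because lipidation needs its own measurement. An atg5 null identifies the lipidated band by lacking it.
5. Reserve "impaired recruitment or retention" for puncta and pellet signal falling together at a steady total. When they diverge, record both with the lipidation result and enter the blocked step as undetermined.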